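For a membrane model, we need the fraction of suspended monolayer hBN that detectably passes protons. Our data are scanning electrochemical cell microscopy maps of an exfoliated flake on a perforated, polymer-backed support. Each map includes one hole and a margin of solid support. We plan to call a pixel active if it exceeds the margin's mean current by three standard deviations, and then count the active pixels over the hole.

Your fraction depends on the threshold T = μ + 3σ, so consider what generates the margin's readings.

Flat supported crystal contributes background with mean b and variance s². A wrinkle whose cavity reaches a hole can add real proton current, probably through trapped water. If a fraction p of margin pixels gains a current c, then

μ = b + pc, and σ² = s² + p(1 − p)c².

For illustration, p = 0.01 raises T to about b + 0.3c when c greatly exceeds the noise. A few conducting pixels can therefore make weakly active membrane count as inactive.

The remedy is to make p zero by location. Map height and adhesion by atomic force microscopy after polymer coating, including neighbouring holes, and overlay the settled currents. Calculate T only from flat support away from wrinkles and rims. Divide the number of over-hole pixels above T by all properly wetted over-hole pixels.

Report connected active lines separately, and investigate unconnected ones for damage. Channel conduction has rarely been documented, so check whether your wrinkles show it.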